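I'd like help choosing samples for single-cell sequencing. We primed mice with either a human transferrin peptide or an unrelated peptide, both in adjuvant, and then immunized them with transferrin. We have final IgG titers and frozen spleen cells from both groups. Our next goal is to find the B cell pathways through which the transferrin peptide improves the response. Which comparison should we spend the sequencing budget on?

Unrelated peptides can themselves reduce later antibody titers around threefold, even when they lack homology and seem immunologically silent after priming. You could therefore spend your budget explaining an improvement that never occurred.

Support for this effect is limited, so check your own system before sequencing. Repeat the full regimen with both peptides and a parallel group primed with just adjuvant. Compare log10 titers using Tukey intervals. Pursue enhancement pathways only if transferrin-peptide mice outperform both other groups. If they track the adjuvant group and the unrelated-peptide mice trail, the effect to explain is suppression by your control.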